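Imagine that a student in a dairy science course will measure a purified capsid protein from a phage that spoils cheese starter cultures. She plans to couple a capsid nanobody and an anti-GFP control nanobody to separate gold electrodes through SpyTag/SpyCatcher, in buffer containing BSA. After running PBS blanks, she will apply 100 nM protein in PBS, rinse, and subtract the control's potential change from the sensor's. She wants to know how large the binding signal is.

**1. Why might her subtraction overstate binding?**

The capsid protein is a nontarget protein for the anti-GFP electrode, and such proteins raise that surface's potential in spite of BSA, even when rinsing seems to remove them. Binding moves the sensor downward. If the sensor were to fall 9 mV and the control to rise 3 mV, she would calculate −9 − 3 = −12 mV, a third more than the sensor's actual change.

**2. Would perfectly flat PBS blanks rule this out?**

No. The rise follows contact with protein, and her blanks contain none. She can see it only by looking at the control's own potential before and after protein exposure and rinsing.

**3. What should she change?**

She should rinse the newly coupled electrodes with coupling buffer and 1× PBS, then refrigerate both types overnight at 4 °C in 1× PBS with 10 nM lysozyme. This treatment suppresses the control's rise, and sensing electrodes go on responding to their target. The following day, she should measure her sample, inspect the two responses individually, and then calculate the difference.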